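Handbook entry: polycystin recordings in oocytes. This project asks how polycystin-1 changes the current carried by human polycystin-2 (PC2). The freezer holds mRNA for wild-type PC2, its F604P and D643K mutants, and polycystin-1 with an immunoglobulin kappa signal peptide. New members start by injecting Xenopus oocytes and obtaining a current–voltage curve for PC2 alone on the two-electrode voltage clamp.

1. Inject 90 ng of wild-type mRNA (50 nL at 1.8 µg/µL) and record on day 7. At days 3–5, even this dose looks silent.
2. Culture plenty of spares and water-injected controls, because aging cells can die or leak. ND96 with antibiotic at 16–18 °C is a conventional choice.
3. In your first batch, try 30, 60, 90 and 120 ng on days 5 and 7. These conditions come from one laboratory, which shook its oocytes continuously, so yours may differ.
4. Use buffered 100 mM NaCl without added calcium, since calcium reduces the current. From −50 mV, apply 400 ms steps from −100 to +100 mV in 20 mV increments, measuring at each step's end.
5. Co-inject one group with dominant-negative D643K at 1:1 to distinguish PC2 from background. It should suppress the current and change nothing on its own.
6. Do not substitute F604P to save time. Our polycystin-1 construct should roughly double wild-type current, but it lowers the mutant's inward current, which would reverse your conclusion.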